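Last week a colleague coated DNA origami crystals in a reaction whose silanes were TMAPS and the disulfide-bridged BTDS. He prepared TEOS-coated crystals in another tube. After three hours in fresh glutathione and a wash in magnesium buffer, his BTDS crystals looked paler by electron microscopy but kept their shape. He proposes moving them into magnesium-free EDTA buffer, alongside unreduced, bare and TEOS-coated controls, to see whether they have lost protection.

Most people would try the magnesium-free challenge next, and that is right here. Persistent crystals raise concern when TEOS and BTDS react together, because even minority TEOS can form an uncleavable network. The remedy then is BTDS alone, dosed generously and given time. His TEOS was in a separate tube, so nothing needs reformulating.

He should run the challenge for at least three hours. Outcomes differ between labs, so he should confirm by microscopy that only bare and reduced BTDS crystals disassemble.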